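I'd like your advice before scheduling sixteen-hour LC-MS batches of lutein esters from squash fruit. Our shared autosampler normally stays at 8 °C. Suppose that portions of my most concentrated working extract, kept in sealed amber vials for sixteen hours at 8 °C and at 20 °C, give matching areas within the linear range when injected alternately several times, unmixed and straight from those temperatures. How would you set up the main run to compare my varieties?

I would use your normal 8 °C setting.

Cooling is a problem for some samples. The known example is zeaxanthin dipalmitate in goji extract, whose signal fades by about a tenth for each hour at 10 °C, although it is steady at 20 °C. That is why another very apolar ester deserves a check before it goes into a cold queue.

The matching areas you describe would supply that check. They cover your own matrix, the full waiting time and your highest working concentration, where trouble staying dissolved would be most likely to show. Because the readings are within the linear range, detector saturation cannot be concealing a gap. On those facts, refrigeration costs no detectable lutein ester signal in your system, and it remains a sensible protection for pigments that heat can degrade.

Prepare the varieties with the same solvent and vials, stay within that working concentration, and keep each batch to the planned sixteen hours. Calibrate and compare them as you ordinarily would, and leave the tray cold.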